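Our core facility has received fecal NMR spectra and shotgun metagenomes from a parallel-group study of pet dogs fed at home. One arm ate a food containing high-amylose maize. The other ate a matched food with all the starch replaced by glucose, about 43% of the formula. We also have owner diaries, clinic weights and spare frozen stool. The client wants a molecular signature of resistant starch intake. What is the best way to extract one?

The usual route is to train a classifier on the two arms, but yours could simply learn to recognize diarrhea. So much glucose can loosen dogs' stools, probably osmotically, lowering short-chain fatty acids and reshaping the microbiota. Those changes are in the sample, whichever instrument reads it.

Read the diaries first. Compare stool consistency, appetite and weight change between arms, and dry some spare stool to measure its solids. Experience differs across labs, and no safe glucose level is established, so you need this direct check.

If control stools were normal, the concern recedes. Divide concentrations per gram of wet stool by the dry matter fraction and proceed.

If the controls had diarrhea, tell the client that it probably drives the separation and that these two arms cannot determine the resistant starch effect. Correcting for water will not change that. If the diaries omit stool quality, report diarrhea as a likely explanation. A better study would pilot a pregelatinized starch control and compare several assayed, tolerated doses.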